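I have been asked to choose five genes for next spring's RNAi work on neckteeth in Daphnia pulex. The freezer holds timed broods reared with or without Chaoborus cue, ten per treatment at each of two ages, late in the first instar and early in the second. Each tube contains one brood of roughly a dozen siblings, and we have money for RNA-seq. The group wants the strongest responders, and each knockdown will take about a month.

My shortlist will only be as good as the fold changes behind it. Late in an instar, broods of identical age can sit in different molt sub-stages, and that difference can outweigh the cue. If exposed broods trail, genes that fall before molting will look induced, and we could spend five months knocking down ordinary molt genes. Extra replicates would not cure a consistent lag.

So I need each brood's phase before I rank anything. I will make one library per tube, never pooling, and include the spares because matching costs samples. I will read phase from chitin synthase 1 (kkv) and neverland1 (nvd1), which go from low after molting to high in premolt. If money runs short, I could pick matching broods by RT-qPCR against stable reference genes, though that prescreen is untested.

With counts in hand, I will color a principal component plot of about 500 highly variable genes by each marker and define sub-stages from our own clusters. Then comes the decisive table, treatment against sub-stage. I will compare only where both treatments are replicated, and record exclusions and imbalance. The early second-instar samples may show no split, in which case they all stay.

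For the remaining variation, I will take the first principal component of the two markers' variance-stabilized counts, regress it on sampling stage, and use the residuals as phase. Within each stage, a likelihood-ratio test will compare `~ phase + treatment` with `~ phase`.

Before choosing five, I will confirm that scores overlap between treatments, since otherwise I cannot separate cue from phase. I will also compare adjusted and unadjusted fold changes, favoring genes that hold up. Cuticle and protease genes get a closer look but remain eligible, because many follow both molting and cue.

The evidence for sub-stages rests on one clone, and a cue-induced delay is unproven. Adjustment would remove effects acting through such a delay, so I will also test phase as an outcome.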